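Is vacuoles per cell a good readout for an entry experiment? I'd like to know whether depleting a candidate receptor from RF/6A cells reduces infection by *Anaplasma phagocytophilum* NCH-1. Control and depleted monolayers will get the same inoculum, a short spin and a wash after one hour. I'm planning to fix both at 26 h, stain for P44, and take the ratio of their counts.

**Best answer:** It works if you add chloramphenicol to 105 µM in both groups at 16 h and leave it until fixation. Otherwise, vacuoles begin releasing bacteria at about 18 h, so original ones disappear while small secondary ones arise. In ordinary RF/6A cells, expect about fourfold fewer per cell at 26 h than with release blocked. Taking a ratio need not cancel this, because reinfection could also depend on your receptor. The drug preserves the first round of infection, so calculate your depleted-to-control ratio from treated wells.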